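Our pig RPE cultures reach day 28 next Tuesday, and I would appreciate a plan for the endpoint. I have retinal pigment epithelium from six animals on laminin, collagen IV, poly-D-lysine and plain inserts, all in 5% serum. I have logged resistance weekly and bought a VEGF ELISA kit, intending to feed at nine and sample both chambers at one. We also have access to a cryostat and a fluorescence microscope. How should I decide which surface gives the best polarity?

Book the cryostat, because your ranking should come from bestrophin-1 (BEST1) localization. With your four-hour window, coated inserts may show equal VEGF on both sides, or more on top, while BEST1 sits correctly at the basolateral membrane. You could end up choosing plain inserts and rejecting well-polarized cultures. The cause is unsettled, although coatings may hold back basally released VEGF.

1. Keep Tuesday's endpoint and your matched serum. Cell shape continues to develop after resistance has plateaued.
2. Record every insert's resistance without a pass mark. Porcine cultures often average roughly 100–260 Ω·cm², so demanding 200 would exclude many normal ones.
3. Fix for 30 minutes in 4% paraformaldehyde, and set aside part of each membrane for ZO-1 and actin.
4. Give the remainder 30 minutes in 10% sucrose, 30 minutes in 20%, and a night in 30% at 4 °C. Embed it and cut frozen cross-sections at 10 µm.
5. Label BEST1 and nuclei, then photograph at about 63×.
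6. Divide summed basolateral fluorescence by its signal area to get B, and do the same apically to get A. Your polarity index is B ÷ A, and correctly polarized cells score above one.
7. Rank the four surfaces by mean index across your six animals. Treat gaps within the variation between animals as ties, and break them using resistance, epithelial appearance and how reliably cultures succeed.
8. Check the winner's reserved pieces for unbroken junctions, actin around the cell borders and few mesenchymal cells.

To use your kit, start a collection on Monday, harvest about 24 hours later before fixing, and multiply concentrations by chamber volumes. Treat this as corroboration, since coating effects may persist. Laminin is a reasonable starting candidate, but its advantage is not established, so let your own BEST1 measurements decide.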